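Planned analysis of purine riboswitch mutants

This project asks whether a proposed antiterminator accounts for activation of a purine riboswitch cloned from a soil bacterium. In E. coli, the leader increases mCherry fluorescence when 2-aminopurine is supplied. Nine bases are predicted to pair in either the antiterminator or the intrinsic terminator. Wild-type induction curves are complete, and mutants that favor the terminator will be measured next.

We will add base-pair flips singly from either end of the nine-pair segment, since four near the loop may already make a fully complementary terminator leak. That figure has narrow support, so every variant will also be measured without its aptamer and upstream antiterminator strand. Readthrough equals (F − B)/(C − B), using fluorescence from this deletion (F), plain cells (B) and a terminator-free reporter (C). Only variants with approximately wild-type readthrough will count. The smallest whose full switches remain dim with and without ligand will be taken as supporting the model.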